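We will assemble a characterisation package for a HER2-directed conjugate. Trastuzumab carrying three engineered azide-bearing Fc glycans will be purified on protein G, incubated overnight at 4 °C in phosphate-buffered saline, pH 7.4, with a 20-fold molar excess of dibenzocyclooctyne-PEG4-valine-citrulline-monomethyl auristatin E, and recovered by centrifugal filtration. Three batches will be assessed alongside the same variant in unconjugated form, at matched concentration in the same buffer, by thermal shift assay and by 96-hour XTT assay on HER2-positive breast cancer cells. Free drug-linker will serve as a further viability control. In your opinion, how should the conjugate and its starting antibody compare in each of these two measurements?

I first ask whether conjugation could loosen the fold. Acid elution from protein G and the engineered glycans are common to both samples, and copper-free coupling at 4 °C leaves the disulfides intact. A few percent of cosolvent should be harmless and is removed by filtration. The payload is hydrophobic, but sits on flexible glycans and a PEG spacer. Meaningful destabilisation would mean losing around 5 °C or more, whereas I would roughly expect 0–2 °C, mainly in CH2.

I also wonder whether the payload could bind the thermal shift dye. It may raise the starting fluorescence, but unfolding exposes far more hydrophobic surface, so the transitions should remain readable.

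Finally, excess drug-linker could survive filtration and contribute to killing. Several buffer exchanges should leave well under one equivalent, and intact drug-linker enters cells poorly and is much less potent than free auristatin. It would need potency approaching the conjugate's to mislead, which the free drug-linker control would reveal.

I therefore expect similar melting profiles, with the conjugate's first transition unchanged or slightly lower and its Fab transition near 80 °C in both samples. The XTT results should differ sharply. Uptake through HER2 and lysosomal linker cleavage should give the conjugate strong, dose-dependent killing over 96 hours, with half-maximal effect at roughly subnanomolar to low nanomolar concentrations. The unconjugated antibody should give only partial growth inhibition, or little in a resistant line, and free drug-linker should need much higher concentrations than the conjugate.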